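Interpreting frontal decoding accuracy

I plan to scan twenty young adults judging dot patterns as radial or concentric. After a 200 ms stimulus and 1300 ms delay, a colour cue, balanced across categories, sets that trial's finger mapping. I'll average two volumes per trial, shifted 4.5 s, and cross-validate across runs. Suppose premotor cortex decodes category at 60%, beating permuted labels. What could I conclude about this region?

Let's write down what differs between radial and concentric trials besides category. In premotor cortex, the obvious candidate is the finger movement. Our two volumes cannot separate stimulus, delay and response, because the haemodynamic signal blurs events only 1.5 seconds apart.

We therefore need the movement to cancel by design, so we draw the four combinations of category and cue. Radial goes with one finger under one cue and the other finger under the other, and concentric does the reverse. Each category then contains both fingers and both colours equally, and a pure finger or colour signal cannot predict it. Nor can participants know the required finger during the delay. Errors could disturb that balance, but they would need a systematic association with category and mapping, which we can check in the response counts.

Next we ask whether one category is harder, since longer decisions could raise premotor activity, and shuffling labels would not control for that. This would require a consistent difference in effort or reaction time. Nothing described suggests a large one, and the imposed delay lets much of the perceptual decision finish before responding. The behavioural data will show whether it deserves further attention.

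We can conclude that premotor activity carries modest but reliable information about the category, or the participant's judgement of it, that is not explained by which finger moved. That does not establish that the region computes the category or is necessary for the task, or distinguish a sensory representation from a decision held ready for action.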